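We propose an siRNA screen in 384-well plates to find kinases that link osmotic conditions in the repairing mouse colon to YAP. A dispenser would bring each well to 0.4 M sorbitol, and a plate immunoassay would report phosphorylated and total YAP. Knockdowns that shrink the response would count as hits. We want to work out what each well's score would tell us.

A quick hit list would credit the colon with kinases that might matter only in severe stress.

Let R(c) be phospho-S127 divided by total YAP at added sorbitol concentration c. The response is D(c) = R(c) − R(0), and a knockdown's score is its effect on D(c). Since sorbitol contributes one particle per molecule, the relevant c in mM roughly equals the tissue's rise in mOsm/kg, here about 100.

Using D(400) in place of D(100) assumes that they share a sign and a mechanism. However, D(100) is negative after 20 minutes in HeLa cells and depends on OXSR1, while D(400) is positive in HEK293T cells. That doesn't prove a reversal within one line, but it makes the substitution unsafe, whatever instrument reads the signal.

The direction is not consistent across laboratories, so first run a pilot plate at 0, 100, 200 and 400 mM for 20 minutes with uniform seeding and serum. Measure CYR61 transcripts in companion wells to connect R with activity. Then screen at 100 mM, scoring loss of the response seen there.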